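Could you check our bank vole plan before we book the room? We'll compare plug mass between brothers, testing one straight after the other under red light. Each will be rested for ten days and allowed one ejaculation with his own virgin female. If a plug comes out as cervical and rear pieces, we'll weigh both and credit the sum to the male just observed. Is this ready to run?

You're assigning recovered fragments to a producer, so I checked how many sources could have contributed. When successive deposits meet, they can join and then break at a new place. In a vole mated to two males, the cervical piece can hold material from both, and the rear piece just part of the second male's plug. Neither contribution can then be weighed.

Your brothers mate in succession, but with different, previously unmated females. Everything recovered from one female therefore comes from one male, wherever it happens to break. Go ahead and book the room. Record each piece's position and mass, add them, and assign the total directly to that male.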